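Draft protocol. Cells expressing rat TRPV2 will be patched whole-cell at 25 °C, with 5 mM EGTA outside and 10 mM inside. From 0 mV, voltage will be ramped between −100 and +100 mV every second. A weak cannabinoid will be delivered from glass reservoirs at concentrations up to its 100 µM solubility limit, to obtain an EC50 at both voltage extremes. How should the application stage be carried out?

Comments. The missing stage must draw settled responses from a weak input with a hard upper limit. In such measurements, effort tends to go into raising the signal, although its rate of approach matters just as much. An equilibrium equation will happily fit values that were still on their way up.

Untreated cells here will probably give very little current. Heat sensitization improves that, but back at 25 °C the response can keep developing for minutes, so short applications would understate it and make both EC50 values unreliable. Following the priming with warm recording addresses this, although the explanation is unknown and the supporting evidence is slim. I would complete the draft as follows.

1. Use a new coverslip for every cell, and hold at −70 mV in agonist-free solution.
2. Heat once to about 60 °C at 5 °C/s, confirming steep activation near 55 °C.
3. Lower the perfusate to a constant, subthreshold 42 °C. Start the voltage ramps and obtain a stable baseline.
4. Apply 10, 30, 60 and 100 µM, letting each current level off. Heat vehicle and untransfected controls identically.
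5. Subtract the baseline and fit each voltage separately. If the curves flatten at the top, report apparent EC50 values for heat-primed channels at 42 °C.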